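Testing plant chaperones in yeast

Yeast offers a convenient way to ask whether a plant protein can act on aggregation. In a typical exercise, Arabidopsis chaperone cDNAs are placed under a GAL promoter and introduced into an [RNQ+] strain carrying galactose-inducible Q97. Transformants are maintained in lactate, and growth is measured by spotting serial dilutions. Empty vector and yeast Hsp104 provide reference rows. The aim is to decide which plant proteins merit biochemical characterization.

The customary procedure transfers uninduced cells straight to galactose agar, but this can make an active chaperone look useless. Strongly expressed Q97 aggregates in most cells within about six hours, while the chaperone is still accumulating. Even Hsp104 may produce only a sprinkling of colonies.

The remedy is to begin induction in liquid. Grow fresh, independent transformants of one stock in selective lactate at 30°C, then give a portion of each a night in selective 2% galactose. Equalize densities and plate tenfold series of both portions on selective galactose and glucose. Judge activity chiefly by uniform growth of the preinduced portion above that of identically handled vector. Deaths during induction can make the glucose spots unequal.

Count the colonies from the lactate portion too. Those that appear repeatedly with a cDNA, but not with vector, point to suppression, probably through gradual loss of Rnq1 prion seeds.

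Support for this procedure is qualitative and rests on yeast genes, so pilot both routes before applying it to plant proteins. Choose an induction time at which Hsp104 grows evenly and vector remains inhibited. Because preculture can also enrich escapers, retransform positives and verify Q97 expression.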